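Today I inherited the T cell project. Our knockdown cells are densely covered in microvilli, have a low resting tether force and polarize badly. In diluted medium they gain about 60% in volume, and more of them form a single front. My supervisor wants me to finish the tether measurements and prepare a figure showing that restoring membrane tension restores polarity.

I should measure tether force on the same cells before and after dilution, alongside an isotonic sham, before crediting tension. Area scales as volume to the two-thirds power, so these cells need roughly 37% more. Microvilli may supply that at almost constant tension, however low it starts, so I expect a force ratio near 1.0. Unless force rises, the rescue could reflect shape, curvature or osmotic effects. Findings vary among labs, so I will check with enough pairs to resolve a meaningful increase.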